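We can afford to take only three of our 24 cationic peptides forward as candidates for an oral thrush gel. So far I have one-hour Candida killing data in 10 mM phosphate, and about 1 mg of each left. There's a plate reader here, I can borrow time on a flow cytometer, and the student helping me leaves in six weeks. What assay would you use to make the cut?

I would use a Candida killing assay in saliva, read by colony counts. Dilute phosphate flatters cationic peptides, and many fail in salivary salts, mucins and proteases. Even close analogues can swap ranks once salt is present, so keep your weaker performers in the screen.

Test all 24 at 4, 16 and 64 µM in 100 µL of pooled, clarified saliva with 100,000 cells per mL. After 30 minutes at 37 °C, dilute and spot onto agar. Include untreated and chlorhexidine controls. Three runs should use under 0.3 mg each. If saliva is unavailable, use artificial saliva with mucin, though it misses proteolysis.

Spend weeks three to five testing the best six against biofilms, oral epithelial cells and in your gel base, since anionic polymers such as carbomer can bind them. Choose the three with the best margin between killing and toxicity. Skip the cytometer, because dye uptake need not mean death.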